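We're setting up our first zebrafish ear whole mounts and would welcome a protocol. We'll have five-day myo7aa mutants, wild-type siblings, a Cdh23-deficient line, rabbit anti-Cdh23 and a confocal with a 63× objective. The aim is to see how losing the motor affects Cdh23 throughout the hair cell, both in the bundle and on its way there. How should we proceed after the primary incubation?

You want to see a protein both where it piles up and where it is briefly in transit, and those amounts can be far apart. Methods tend to get chosen because they show the pile nicely. The travelling fraction may then be invisible in everyone, while a weakened transport system delivers enough to look respectable.

With an ordinary fluorescent secondary, you would probably see bundles alone in both genotypes and decide the motor hardly matters. Wild-type cell bodies do contain Cdh23, and mutants have much less, but seeing it takes amplification.

Wash five times for 30 minutes, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Incubate in biotinylated anti-rabbit, 1:250, overnight at 4°C, and wash again. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes, and apply for 25. Wash, develop in 1:50 fluorescent tyramide for about 20 minutes, and stop in cold Tris-saline with Tween. Optimise on wild type, using your deficient line and a no-primary sample to judge background. Then process all genotypes alike, reserving a conjugated secondary for a separate look at the bundles.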